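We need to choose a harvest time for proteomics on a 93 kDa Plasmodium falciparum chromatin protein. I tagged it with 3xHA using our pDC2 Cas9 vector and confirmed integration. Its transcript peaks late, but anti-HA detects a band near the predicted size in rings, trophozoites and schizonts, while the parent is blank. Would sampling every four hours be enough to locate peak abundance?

Identify that band before scheduling anything. Your vector may encode 3xHA-Cas9, which can persist, producing a 168 kDa band and, on limited evidence, a fragment around 95 kDa. A blank parent cannot exclude this, so you might be timing Cas9.

If the map shows HA on Cas9, compare stage-matched parent, edited and Cas9-only lysates on a long gel. The last must display the 168 kDa band and contain no other HA protein. Then sample every four hours, following only a band unique to your line. If none separates, switch to a target-specific antibody.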